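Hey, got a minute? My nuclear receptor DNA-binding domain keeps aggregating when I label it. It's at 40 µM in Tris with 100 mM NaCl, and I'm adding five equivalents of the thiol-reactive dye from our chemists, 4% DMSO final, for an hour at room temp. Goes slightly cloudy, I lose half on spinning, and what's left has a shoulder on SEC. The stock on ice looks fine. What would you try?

I'd cut the dye to about one equivalent and label for ten minutes on ice. Your domain relies on eight cysteines to hold two zincs, and excess dye is probably attacking them, releasing zinc and unfolding it. Quench with 1 mM DTT and desalt straight away, or just desalt if the dye attaches through a disulfide.

The next suspects are a hydrophobic dye and marginal solubility at room temperature. Drop the protein to 10 to 20 µM, raise NaCl to 300 mM, add 5 to 10% glycerol, and stay near pH 7.2 without EDTA. Add the dye gradually with mixing, and ask your chemists about a sulfonated version.

To tell these apart, run three small tubes under your old conditions: DMSO only, dye quenched beforehand with a small thiol, and active dye. Spin and compare the supernatants on a gel. Loss with DMSO alone implicates solvent or temperature, while loss with quenched dye suggests stickiness. Loss only with active dye points to cysteine modification, and a PAR assay will show whether zinc is coming out.

If it still aggregates, try labelling it bound to its DNA response element at your original salt, which may protect the fingers. If you just need fluorescent protein, an N-terminal label avoids those cysteines altogether. Either way, collect the SEC monomer and check that it still binds DNA.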